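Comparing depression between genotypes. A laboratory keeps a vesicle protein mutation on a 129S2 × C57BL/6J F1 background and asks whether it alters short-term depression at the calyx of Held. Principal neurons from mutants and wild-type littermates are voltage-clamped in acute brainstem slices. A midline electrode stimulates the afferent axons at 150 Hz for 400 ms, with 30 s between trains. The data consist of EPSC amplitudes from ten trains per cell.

The usual analysis divides late responses by the initial response, and its weakness is that it assumes a rested starting point. That assumption can fail in a living mouse, where the ear drives firing even in silence. These hybrids fire especially fast in vivo and show little further depression during sound, probably because their baseline is already depressed. Such experiments call for young adult C57BL/6J mice and particular attention to cells firing below 20 Hz.

Here, however, the recordings come from slices. The calyces are disconnected from the cochlea and are essentially free of spikes until stimulated, and 30 s allows recovery between trains. The first EPSC is therefore a valid reference, and there is no reason to change strain or group cells by spontaneous rate.

Proceed in the ordinary way. Average each cell's ten trains, then divide the mean EPSC amplitude over the final 50 ms by the first amplitude. Check that series resistance and first responses stayed stable. Compare the ratios between genotypes, accounting for cells that came from the same mouse.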